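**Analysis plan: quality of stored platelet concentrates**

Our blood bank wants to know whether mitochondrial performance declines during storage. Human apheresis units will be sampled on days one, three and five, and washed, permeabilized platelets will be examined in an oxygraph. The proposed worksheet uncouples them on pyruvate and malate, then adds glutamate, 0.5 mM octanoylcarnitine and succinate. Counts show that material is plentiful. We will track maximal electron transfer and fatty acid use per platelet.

Run two aliquots at each time point, measuring maximal electron transfer without octanoylcarnitine and fatty acid use in a coupled chamber. The worksheet assumes that more fuel cannot hurt, yet octanoylcarnitine can inhibit uncoupled platelets respiring on NADH-linked substrates. An assay-induced decrease could then be blamed on the unit's quality.

For the first aliquot, follow the worksheet with that reagent deleted. Readjust the uncoupler after succinate, since the optimum may move, and report the highest stable flux less the antimycin-resistant background.

For the second, establish respiration on ADP and 0.1 mM malate before introducing octanoylcarnitine and then cytochrome c. Fatty acid oxidation equals the resulting flux minus the initial malate-supported flux. Express both outcomes per platelet and analyze changes within each unit.

Support for the inhibition is limited, and we cannot assume that it is constant through storage. On fresh and aged pilot samples, inject octanoylcarnitine or vehicle at the uncoupled plateau. Compare their fractional losses, calculated as 1 − (flux just after/flux just before), with background removed from both readings.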